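Twenty nanometres of carbon, evaporated onto a support, can make a flawless coating. Now deposit an ionic liquid, a salt that flows, to see how it wets carbon. Add enough and the coating pulls away, so you find yourself measuring droplets on the material underneath.

Or take a water filter built up from charged layers and molybdenum disulfide sheets. You keep it wet to protect its pores, and the new coating peels off in the storage bath, probably because it never made close contact. In each case an innocent-looking liquid step undoes a layer that seemed finished.

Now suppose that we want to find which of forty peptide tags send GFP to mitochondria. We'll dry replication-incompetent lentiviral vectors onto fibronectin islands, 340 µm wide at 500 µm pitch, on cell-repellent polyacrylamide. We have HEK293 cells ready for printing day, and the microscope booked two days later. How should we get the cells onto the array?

Our finished-looking layer is the dried vector, and our innocent liquids are any washes we might add for tidiness. Notice that the gaps are only 160 µm. Vector, or a loosely attached cell carrying it, wouldn't have far to go, and a useless tag could inherit its neighbour's mitochondrial pattern. We'd record a false hit.

That picture of how things move is untested, and the analogies can't tell us how much wetting is tolerable. We need a particular fact about these arrays, for which the evidence is qualitative: undisturbed vector stays largely where it was printed, but rinsing before seeding or after attachment can increase cross-contamination.

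So keep the dish on ice until you're ready, and don't rinse it. Gently add cells in complete medium at about 40% confluence. Leave it alone for 30 minutes at room temperature. Then walk it smoothly to the incubator, with the same medium and the unattached cells still in it.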